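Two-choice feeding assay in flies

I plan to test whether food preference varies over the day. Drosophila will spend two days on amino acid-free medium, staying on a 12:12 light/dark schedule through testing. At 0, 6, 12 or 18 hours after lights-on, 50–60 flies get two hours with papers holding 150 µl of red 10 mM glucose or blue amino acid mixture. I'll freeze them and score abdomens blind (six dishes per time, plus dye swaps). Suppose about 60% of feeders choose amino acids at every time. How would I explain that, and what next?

Lighting does more here than set the clock, since the tests at 0 and 6 hours run in light and those at 12 and 18 run in darkness. It could alter activity or the visibility of the dyes. To hide a rhythm, however, it would have to cancel that rhythm closely at all four times, which is unlikely. Choice depends largely on taste and nutritional state, and the swaps test for colour or dye-flavour bias.

The dyes also record which food was eaten much better than how much. Flies could double their intake at night and still receive the same abdominal score. That limits conclusions about consumption but leaves the comparison of choice intact.

The likeliest explanation is a modest preference for this amino acid mixture over 10 mM glucose, with no appreciable daily variation under these conditions. Two days of deprivation plausibly creates an appetite that persists around the clock, and 60% leaves ample room to detect a rise or fall. Next, compare the fraction feeding at each time, add undeprived flies, and measure intake of each solution with capillary feeders, separating males, virgin females and mated females because their protein demands differ. Constant darkness becomes useful if a rhythm then appears.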